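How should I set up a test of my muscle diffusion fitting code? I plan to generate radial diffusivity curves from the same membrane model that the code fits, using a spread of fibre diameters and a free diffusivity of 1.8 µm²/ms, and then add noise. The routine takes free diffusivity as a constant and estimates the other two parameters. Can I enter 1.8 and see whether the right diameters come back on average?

Most people would simply enter the value that generated the curves, and here they would be right.

Fixing free diffusivity, D0, causes trouble in random permeable barrier fits when the value is wrong, as it can be when borrowed from axial diffusivity in living muscle. The time scale τ and density parameter ζ absorb the error, so an excessive D0 gives smaller diameters and higher permeability, and an insufficient one does the opposite. That is why real data call for free regional fits and refits at several D0 values. Your D0 is known exactly, because you chose it.

Fit τ and ζ for each curve, calculate diameter as 2√(D0·τ)/ζ, and subtract the diameter you put in. Expect individual errors to scatter, with essentially no average bias. If you also look at permeability, poor recovery need not mean a bug, since it happens even with the correct D0. Judge the code against your known inputs, because merely believable diameters prove nothing.

Fix D0 at 1.8 µm²/ms and run the test as planned.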